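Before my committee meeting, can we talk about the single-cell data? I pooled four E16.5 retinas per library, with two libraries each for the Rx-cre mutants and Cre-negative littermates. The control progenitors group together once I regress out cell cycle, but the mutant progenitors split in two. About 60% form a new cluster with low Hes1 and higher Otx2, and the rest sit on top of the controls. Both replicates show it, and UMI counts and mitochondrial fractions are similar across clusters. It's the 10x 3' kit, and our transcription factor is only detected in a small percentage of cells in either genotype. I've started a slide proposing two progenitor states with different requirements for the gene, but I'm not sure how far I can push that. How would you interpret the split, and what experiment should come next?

I'd suspect mosaic deletion first. The 60% with low Hes1 and higher Otx2 are probably true mutants shifting toward neurogenesis, while those overlapping controls escaped recombination. Late deletion with lingering protein comes next, and two states with different requirements last. Your counts can't distinguish these, because detection is sparse and 3' reads usually miss the floxed exon.

Next, I'd run BaseScope against the floxed exon, or use a validated antibody, alongside Hes1 and Otx2 on E16.5 sections from at least three embryos per genotype. Cut the heads horizontally and compare nasal and temporal retina with matched control regions. Rx-cre may delete completely on the nasal side and patchily elsewhere, so dorsoventral sections could miss your best-deleted tissue. That pattern may not hold in your colony, so let the staining define the regions.

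Escapers should appear as radial columns retaining both your factor and Hes1. Score embryos separately, since pooling could also hide poorly deleted or misgenotyped animals. If the signal is too weak, sort fixed progenitors by Hes1 and Otx2 staining and measure the intact allele by genomic qPCR. Your model becomes plausible if the normal-looking cells have lost the gene and its protein.

Before the meeting, check the new cluster for Neurog2, Olig2, Crx and cell cycle genes without regression, since it may include cells already exiting the cycle. I'd retitle the slide "A subset of progenitors in mutant retinas shifts toward a neurogenic state" and show both explanations with the planned test.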